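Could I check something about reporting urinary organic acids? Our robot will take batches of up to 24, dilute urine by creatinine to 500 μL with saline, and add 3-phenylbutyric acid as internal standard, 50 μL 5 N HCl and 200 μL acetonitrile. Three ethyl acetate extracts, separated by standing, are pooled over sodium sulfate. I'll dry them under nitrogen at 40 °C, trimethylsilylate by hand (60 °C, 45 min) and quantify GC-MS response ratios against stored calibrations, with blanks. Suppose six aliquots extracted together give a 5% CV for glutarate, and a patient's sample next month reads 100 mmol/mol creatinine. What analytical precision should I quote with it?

The instrument responds to the bis-trimethylsilyl glutarate reaching the detector, relative to derivatised 3-phenylbutyric acid. That ratio depends on extraction, derivatisation and instrument condition as well as concentration. Without glutarate, any signal would come from background or a coeluting compound. Neither is likely to contribute much at 100 mmol/mol creatinine if blanks and qualifier ions are satisfactory.

The larger concern is what the six aliquots shared: one extraction session, one drying step, the same reagent and presumably the same instrument state. Glutarate is more polar than the internal standard and needs two groups silylated, so changes in phase separation, residual water, drying time or inlet activity need not affect both equally. A stored calibration passes those shifts, along with changes in tuning, straight into the result, and blanks cannot reveal them. A between-batch component of just 9% would double the overall CV, and that is quite plausible here. Creatinine measurement adds a few percent that aliquots of one diluted urine also miss.

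The 5% therefore describes within-run repeatability and should not be quoted as the precision of next month's result. The relevant figure is between-run precision, which is probably two or more times larger. A rough expectation is a CV of 10 to 25%, equivalent to 95% limits of about ±20 to ±50 mmol/mol at this level, but a reportable value must be measured. Run frozen aliquots of a control urine near 100 mmol/mol through about 20 separate batches over several weeks, including creatinine measurement, and quote that CV. Until then, state that between-run precision has not been established.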